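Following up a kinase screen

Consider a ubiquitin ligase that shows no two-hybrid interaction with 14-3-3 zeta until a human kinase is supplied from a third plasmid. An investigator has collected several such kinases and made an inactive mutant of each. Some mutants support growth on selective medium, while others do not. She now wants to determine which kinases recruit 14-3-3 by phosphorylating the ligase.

Growth reports proximity, which a kinase can produce through catalysis, through physical bridging, or through both. When a bridge suffices, disabling catalysis leaves the plate unchanged. A growing mutant therefore leaves the phosphorylation question open.

First eliminate hits that fail to repeat or that grow without prey, and assess kinase-prey association by co-immunoprecipitation. Then take every survivor, including prey binders, into mammalian cells. Express the ligase alongside active kinase, its mutant or empty vector, verifying comparable protein levels. Calculate two quantities:

Phosphorylation = phosphoprotein stain / total protein signal of immunoprecipitated ligase.

Binding = ligase captured by immobilized recombinant 14-3-3 / ligase input.

A kinase qualifies when its active form increases both over each control by more than replicates vary. Other outcomes mean "not detected", because existing phosphates can obscure a single new one.

Titrate both forms of qualifying kinases in a functional assay, beginning with those that needed activity in yeast and do not bind prey. These remain candidates: direct phosphorylation requires testing purified proteins, and physiological relevance requires perturbing the endogenous enzyme.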